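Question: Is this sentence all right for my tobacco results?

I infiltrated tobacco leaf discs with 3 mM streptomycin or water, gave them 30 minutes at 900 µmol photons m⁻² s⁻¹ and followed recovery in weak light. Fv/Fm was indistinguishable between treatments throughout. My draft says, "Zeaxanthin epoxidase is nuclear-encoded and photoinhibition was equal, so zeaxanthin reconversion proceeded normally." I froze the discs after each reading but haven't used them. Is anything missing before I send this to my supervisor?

Best answer: Your sentence would probably understate how much zeaxanthin the treated discs kept. Streptomycin can hold back epoxidation while Fv/Fm stays level with controls. Nuclear encoding doesn't exclude this, as the effect looks indirect and may stem from interrupted photosystem II repair.

Run your frozen discs on the HPLC for zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V). Graph 100 × (Z + 0.5A)/(V + A + Z) for each treatment, looking for similar peaks and then a lag, perhaps ten percentage points by four hours. Published support is slim, so let your own replicated curves decide the wording.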